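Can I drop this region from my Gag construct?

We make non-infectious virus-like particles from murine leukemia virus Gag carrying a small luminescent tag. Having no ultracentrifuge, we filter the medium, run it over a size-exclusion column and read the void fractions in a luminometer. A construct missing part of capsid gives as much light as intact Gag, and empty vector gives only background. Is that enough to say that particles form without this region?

Best answer: No, you need electron microscopy first. Your column, like a sucrose cushion, collects large material. Gag that fails to assemble may leave cells on vesicles or membrane fragments, pass the filter and glow just as brightly in the void.

Transfect the mutant, intact Gag and empty vector side by side. Read lysates too, and calculate 100 × (mutant void/lysate) / (intact void/lysate). That number describes release only.

Most importantly, fix the producer cells at harvest, around 48 hours, for thin sectioning. Search the plasma membrane, cytoplasm and extracellular space in independent transfections. Intact Gag should give dense spherical shells about 100 nm wide. Similar buds and free particles in the mutant support your claim, whereas broad, dense membrane patches alone suggest defective assembly. If you find signal without shells, image the concentrated void fractions too, because sections can miss rare particles. Protease protection will not decide this, since vesicles also shield their contents.

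Evidence for this artifact is limited and its frequency is unknown, so let your own images decide.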